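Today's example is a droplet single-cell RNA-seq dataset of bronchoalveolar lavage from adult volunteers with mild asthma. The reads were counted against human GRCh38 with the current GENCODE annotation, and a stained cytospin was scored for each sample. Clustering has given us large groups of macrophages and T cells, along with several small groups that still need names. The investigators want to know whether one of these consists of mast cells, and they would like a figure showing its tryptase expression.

The usual approach is to look up tryptase by its symbol and plot it, and the weakness of doing so is that you are trusting whoever named the genes. In an imperfectly annotated species, counts can sit under the valid name of something unrelated. Horse tryptase, for instance, appears to be called RET in an EquCab3.0 annotation. When a marker goes missing from such data, you examine the expected cluster's surprising top genes and check what proteins they encode.

Our reads, however, were counted against human GENCODE. There, TPSAB1 and TPSB2 are curated and correctly named, and RET really is the receptor tyrosine kinase. We can use the symbols as they stand.

First, with the normalised Seurat object loaded, run `FeaturePlot(obj, features = c("TPSAB1", "TPSB2"))` and see which small group carries the signal.

Second, run `VlnPlot` with the same features. You want expression across much of one cluster, well above any scattered background elsewhere.

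Third, support that identity with a dot plot of MS4A2, FCER1A, LTC4S, HPGDS and GATA2. Read these as a panel, because individual members also occur in other cells. Dendritic cells, for example, can express FCER1A.

Fourth, if the panel and tryptase agree, name the cluster mast cells and label the figure with the ordinary gene symbols. The two tryptase genes are so similar that short reads separate them poorly, so avoid making claims about which one dominates.

Finally, if you report how common these cells are, put each sample's cytospin count beside its sequencing proportion. Cells can be lost during handling and capture, and a small cluster alone does not establish that they were rare in the lavage.

That completes the job. There is no reason here to align proteins or rename anything.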